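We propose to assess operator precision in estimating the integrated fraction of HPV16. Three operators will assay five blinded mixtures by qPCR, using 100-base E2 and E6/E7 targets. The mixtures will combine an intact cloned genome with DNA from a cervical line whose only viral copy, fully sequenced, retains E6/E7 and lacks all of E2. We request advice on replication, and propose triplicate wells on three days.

Reviewer's comment: One small site is being used to represent every disrupted genome. Such shortcuts undercount when some variants leave the site untouched. In patient specimens, breaks elsewhere preserve the E2 signal and pass as episomal, hence the need there for long tiles across E1 to L1.

That error requires an integrant that keeps the target, and these mixtures contain none. Every integrated copy lacks E2 and every intact copy has it, so the short assay distinguishes the only two forms present.

The schedule can stand. Put standard curves for both targets on each plate, calculate the integrated fraction as one minus the E2 to E6/E7 ratio, and report within-day, between-day and between-operator variation for each mixture.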